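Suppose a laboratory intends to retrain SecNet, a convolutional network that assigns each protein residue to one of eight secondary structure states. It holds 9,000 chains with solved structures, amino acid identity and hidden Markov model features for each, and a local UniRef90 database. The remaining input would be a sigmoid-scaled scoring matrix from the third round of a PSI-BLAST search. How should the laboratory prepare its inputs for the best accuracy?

The main change to make is in which rounds are kept. Each round yields a profile that scores all 20 amino acids at every position. In SecNet, the first two profiles together give nearly two percentage points more accuracy than the third alone. Raw log-odds scores also outperform sigmoid-scaled ones by around half a point. Because laboratories disagree in their results, the procedure includes a local comparison.

1. Divide the chains into training, validation and test sets. Keep test chains below 25% sequence identity to the other two sets.
2. Search a subset of training and validation chains with `-num_iterations 3 -save_each_pssm -save_pssm_after_last_round`, naming the output with `-out_ascii_pssm`. An inclusion E-value of 0.001 is serviceable. Do not restrict profiles to the top 15 hits, which costs SecNet about half a point with UniRef90.
3. Confirm that the hits from every round produce a saved profile. Where a search converges early, reuse its last one.
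4. Join the 20 log-odds columns from round 1 to those from round 2, making 40 features per residue. Take care to leave out the percentage columns in the same files, since using those instead costs SecNet two to three points. Append the identity and hidden Markov model features.
5. Prepare alternatives from round 1 alone and round 3 alone. Train all three versions with raw scores and again with the sigmoid, 1/(1 + exp(−x)), using a few random seeds each.
6. Evaluate all six on the same validation chains. Estimate noise with a paired bootstrap, drawing whole chains with replacement and recalculating the accuracy differences on each draw. Enlarge the subset if a worthwhile difference could be hidden.

Adopt the recipe that wins beyond the noise, even if it is the original one, and settle a tie by cost. If the early pair wins, process the remaining chains with `-num_iterations 2`. Train the final model and report its accuracy on the reserved test set.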